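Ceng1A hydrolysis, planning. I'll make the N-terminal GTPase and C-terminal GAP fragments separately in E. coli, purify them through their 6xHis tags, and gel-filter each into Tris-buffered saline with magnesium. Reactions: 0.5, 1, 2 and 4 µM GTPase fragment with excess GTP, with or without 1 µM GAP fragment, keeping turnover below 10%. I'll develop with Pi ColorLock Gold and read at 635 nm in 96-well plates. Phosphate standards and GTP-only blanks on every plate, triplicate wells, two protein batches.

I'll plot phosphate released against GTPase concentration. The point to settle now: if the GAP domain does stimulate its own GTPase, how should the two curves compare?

Let's ask what the plus-GAP wells contain that the others lack. They receive the GAP fragment and anything purified with it, and a GTP-only blank cannot subtract that. Gel filtration into Tris removes free phosphate, but a trace of bacterial phosphatase could remain.

Could that imitate stimulation? We hold GAP at 1 µM throughout, so with excess GTP and low turnover, its contamination adds about the same phosphate to every well. That raises the intercept without changing the slope. Real stimulation adds an amount that depends on the GTPase present, so our titration largely separates the two. A GAP-plus-GTP well without GTPase would measure the offset directly, and is worth including in case the GAP saturates early and makes the curves look parallel.

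We also have up to four GTPase molecules per GAP, but GAPs act catalytically, so this need not prevent stimulation. It may simply bend the upper curve. Very slow GDP release could mask faster hydrolysis in a multiple-turnover assay, but we have no particular reason to assume that for this centaurin domain. It would chiefly matter if we obtained a negative result with no more than about one phosphate per protein.

If the GAP stimulates its GTPase, we expect the plus-GAP curve to lie above the other and rise more steeply, while GTPase alone gives a roughly straight, shallower line. After subtracting the GAP-only background, both should extrapolate to the origin, and the ratio of their initial slopes gives the stimulation at 1 µM GAP.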